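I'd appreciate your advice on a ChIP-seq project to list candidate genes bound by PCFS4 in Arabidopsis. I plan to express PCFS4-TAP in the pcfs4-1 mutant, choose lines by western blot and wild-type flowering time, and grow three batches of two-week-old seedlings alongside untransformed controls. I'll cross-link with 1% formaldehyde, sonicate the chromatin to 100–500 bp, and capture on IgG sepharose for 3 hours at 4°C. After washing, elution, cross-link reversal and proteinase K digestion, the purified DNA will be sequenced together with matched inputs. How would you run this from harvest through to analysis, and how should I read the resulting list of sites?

A TAP tag could disturb PCFS4, but a fusion impaired enough to mislocalise broadly would be unlikely to restore flowering time in pcfs4-1. Selecting rescued lines largely answers that concern, especially if expression is modest. A more relevant risk is that highly transcribed genes appear nonspecifically in ChIP. Untransformed controls reveal much of this background, although a polyadenylation factor should also occupy active genes.

The plan is sound. Harvest each batch and its control at the same time of day, vacuum-infiltrate formaldehyde for 10 to 15 minutes, quench with glycine, rinse and freeze. Isolate nuclei with protease inhibitors, sonicate, check fragment size and reserve input. Dilute SDS to about 0.1% before capture, wash with low-salt, high-salt, LiCl and TE buffers, elute in SDS, reverse cross-links at 65°C, digest and purify. Sequence roughly 20 million reads per library, align, remove duplicates and call peaks against input, allowing for broad regions. Retain sites reproduced across batches and enriched over untransformed samples, then confirm several by ChIP-qPCR.

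The list represents candidate genes occupied by functional PCFS4 in seedlings. Cross-linking also captures association through polymerase II or nascent RNA, so it implies neither direct DNA binding nor regulation. Comparing poly(A) site use in mutant and wild type would test regulation.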